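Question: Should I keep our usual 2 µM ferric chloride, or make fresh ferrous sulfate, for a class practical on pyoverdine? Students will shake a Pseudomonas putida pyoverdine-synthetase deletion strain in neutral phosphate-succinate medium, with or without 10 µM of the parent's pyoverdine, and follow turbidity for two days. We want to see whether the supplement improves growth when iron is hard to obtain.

Best answer: Whenever you give an organism one of its natural products, ask whether the controls make enough to hide the effect. Intact snail ganglia, for instance, barely respond to added nitric oxide because they generate their own.

Wild-type P. putida poses that problem. Ferric chloride leaves it iron-limited and making abundant pyoverdine, so added pigment, which delivers iron, can even appear to suppress synthesis. That's why induction tests use fresh 2 µM ferrous sulfate, added after the pyoverdine, to keep controls repressed.

All of this depends on working biosynthesis, though, and your strain lacks the synthetase. However hungry it gets, the only pyoverdine present will be what your students pipette in. Keep the ferric chloride, which provides the poorly available iron you want, and compare the two growth curves directly.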